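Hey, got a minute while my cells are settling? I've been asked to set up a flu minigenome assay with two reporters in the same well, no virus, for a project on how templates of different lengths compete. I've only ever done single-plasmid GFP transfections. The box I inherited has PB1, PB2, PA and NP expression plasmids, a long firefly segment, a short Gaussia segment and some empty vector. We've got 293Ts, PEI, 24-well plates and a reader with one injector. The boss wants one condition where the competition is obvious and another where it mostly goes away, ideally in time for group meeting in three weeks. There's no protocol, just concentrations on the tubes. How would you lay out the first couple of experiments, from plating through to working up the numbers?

I'd first check each reporter alone, then titrate them against each other. Expect short Gaussia to suppress long firefly when templates are plentiful and polymerase is limiting. To relieve that, raise polymerase and NP together. Extra polymerase alone can lower both signals, possibly because NP runs short.

In week one, seed 100,000 cells per well and transfect the next day at about 70% confluence. Use 50 ng each of PB1, PB2 and PA, 100 ng NP and 50 ng of each reporter, alone or together, topped up to 600 ng with empty vector. Mix with 1.8 µg PEI in 50 µl serum-free medium, wait 15 minutes and add gently. Run triplicates from master mixes, including a no-PB1 control.

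At 24 hours, save the medium for Gaussia and lyse the cells in 100 µl passive lysis buffer for firefly. Read 10 to 20 µl of each in separate white plates. Use the injector for coelenterazine, because Gaussia fades quickly, and pipette a glow-type firefly reagent.

In week two, try 5, 25 and 100 ng of each reporter, alone and paired, with low support (15 ng of each polymerase plasmid, 30 ng NP) or high (75 and 150 ng), still totalling 600 ng. Low template with high support is your best bet for relieving competition, though extra PA can depress everything. Responses vary between setups, so at 25 ng also raise polymerase and NP separately.

Subtract the no-PB1 background, then divide each reporter's paired signal by its matching solo signal. Values near one mean little competition, provided counts are well above background. Plot raw counts too, since ratios can improve just because solo firefly fell. Call it rescue only if raw firefly rises in paired wells at the same reporter dose. Spend week three repeating the best two conditions twice.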